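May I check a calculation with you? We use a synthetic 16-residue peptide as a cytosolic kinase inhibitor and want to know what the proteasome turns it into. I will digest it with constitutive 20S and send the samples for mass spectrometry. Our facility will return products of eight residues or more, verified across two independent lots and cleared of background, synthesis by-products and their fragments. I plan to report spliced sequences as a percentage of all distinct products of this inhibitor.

That calculation is right for your question. A combined percentage misleads when a short peptide stands in for a protein, because products keeping the peptide's ends score as spliced much more often than internal ones, about half versus an eighth. Your 16-mer is itself the molecule you care about, so its ends belong in the answer. The facility's processing already deals with impurities that could imitate splicing. Divide the distinct spliced sequences by all distinct sequences on the list, and report the result as the inhibitor's spliced share.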